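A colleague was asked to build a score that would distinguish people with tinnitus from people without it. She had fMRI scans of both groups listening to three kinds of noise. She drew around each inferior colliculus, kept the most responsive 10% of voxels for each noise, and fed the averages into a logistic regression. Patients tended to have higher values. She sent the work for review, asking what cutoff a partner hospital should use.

The cutoff should wait until we know whether the separation survives a different outline. In so small a nucleus, manual boundaries can raise patients' amplitudes more than controls', and a classifier will learn that gap. Cross-validating the same extracted numbers cannot expose this.

Please extract the responses from both an atlas template and tracings made without knowledge of diagnosis. In each, take the top 10% once by each noise's t-statistic and once by a single F-test of all noises against baseline. Keep the participants and model unchanged, and tabulate the group difference with its confidence interval for all four versions. Look first at pairs that differ only in outline, since that choice appears the most influential. Then compare each person's traced-minus-template amplitude between groups, because a lost p-value does not establish unequal effects.

If the gap keeps its sign and approximate size, proceed to validating a cutoff. Otherwise, tell the hospital that the score depends on the extraction method. Support for this concern is still slender, and it does not establish that the atlas is right.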